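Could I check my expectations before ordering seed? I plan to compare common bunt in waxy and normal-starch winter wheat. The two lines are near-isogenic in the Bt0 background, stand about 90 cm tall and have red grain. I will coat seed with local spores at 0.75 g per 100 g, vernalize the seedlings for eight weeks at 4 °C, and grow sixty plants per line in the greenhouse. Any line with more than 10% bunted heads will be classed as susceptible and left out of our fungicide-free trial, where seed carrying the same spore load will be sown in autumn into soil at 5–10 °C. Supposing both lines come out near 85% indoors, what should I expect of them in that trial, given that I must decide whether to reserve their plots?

Two lines at 85% look plainly susceptible, but I want to see whether the greenhouse could be condemning wheat that would stay clean outdoors.

Could the indoor inoculum be unrealistically heavy or the wrong race? It is a heavy dose, but your trial uses the same load, and the spores are local. Could the lines have resistance that works only under field conditions? Some bunt resistance is sensitive to temperature, but a Bt0 background has no known resistance gene to express, and I have no good reason to think waxy starch supplies one.

Might they escape infection in the field? The fungus must enter the seedling before emergence, and warm soil can let plants get away. However, soil at 5–10 °C favours infection and slows emergence, so your sowing conditions largely close that route.

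Could prolonged cold and sheltered growth inflate the indoor figure? They could, and outdoors some infected seedlings may die over winter or produce healthy tillers. That might lower the percentage appreciably, but it would have to fall from 85% to 10% or less to change your decision. Sampling error with sixty plants per line cannot plausibly bridge that gap either. Neither their height nor their red grain gives me reason to expect protection on that scale.

Finally, such heavy infection could conceal a modest difference between waxy and normal starch, so equal scores would not prove equal susceptibility. Both would still fail your threshold.

I would expect both lines to be heavily bunted in the trial, probably in most heads, although I cannot predict the exact percentage. I am very confident that they would exceed 10%. If the greenhouse result comes out as you suppose, class both as susceptible and do not reserve their plots.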